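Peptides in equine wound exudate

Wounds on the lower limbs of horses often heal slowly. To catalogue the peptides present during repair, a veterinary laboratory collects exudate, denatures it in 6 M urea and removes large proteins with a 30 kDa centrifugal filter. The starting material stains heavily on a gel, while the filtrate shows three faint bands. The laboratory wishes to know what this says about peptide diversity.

Diversity cannot be judged until the exudate has been extracted again. Filtration in plain urea tends to understate both bands and mass spectrometric identifications, possibly because peptides cling to retained proteins or the membrane. Before filtering, incubate fresh aliquots for 30 minutes in 6 M urea containing either 0.05% RapiGest or 0.1% trifluoroacetic acid, alongside an additive-free control. A fuller pattern shows that extraction was the constraint. These conditions rest on limited evidence and need checking in horses, so compare unique peptide counts before adopting a buffer.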